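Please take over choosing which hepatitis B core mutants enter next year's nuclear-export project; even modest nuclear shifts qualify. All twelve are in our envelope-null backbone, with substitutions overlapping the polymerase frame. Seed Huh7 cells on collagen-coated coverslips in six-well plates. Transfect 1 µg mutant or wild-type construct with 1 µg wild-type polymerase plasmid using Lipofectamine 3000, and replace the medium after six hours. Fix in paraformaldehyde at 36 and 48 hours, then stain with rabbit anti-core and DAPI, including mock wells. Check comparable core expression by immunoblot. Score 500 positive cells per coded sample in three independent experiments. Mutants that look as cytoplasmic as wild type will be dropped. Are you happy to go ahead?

Because a cytoplasmic appearance eliminates a mutant, I am mainly looking for steps that could hide a nuclear shift. Collagen changes cell spreading and lipofection causes stress, but both are shared with wild type, and neither has an obvious reason to erase a mutant's phenotype. The envelope-null backbone removes retention by envelope proteins, while two time points and the immunoblot partly address timing and abundance.

The polymerase plasmid has a sensible job, compensating for substitutions in the overlapping frame. But polymerase also binds pregenomic RNA and promotes its packaging by core in the cytoplasm. Supplied at equal plasmid mass, it may greatly exceed its normally low level, changing the balance among free dimers, empty capsids and filled capsids. These forms expose core's localisation signals differently, so the helper could pull a modestly nuclear mutant towards the cytoplasm. Already cytoplasmic wild type would not reveal this, and total core could remain unchanged. I cannot be sure of the size or direction of that effect.

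Fixation and staining could also select what I see. Paraformaldehyde can mask epitopes, and some rabbit anti-core antibodies strongly favour assembled capsids, so unassembled nuclear core could be missed even with proper permeabilisation. Mock wells only establish background, and a denaturing blot cannot show which forms are visible in fixed nuclei.

I would proceed with two additions, since I see a credible, though unproven, risk of discarding useful mutants. First, I would run every construct with empty vector replacing the polymerase plasmid as well, retaining mutants that shift in either condition, while recognising that a shift without helper might reflect altered polymerase. Second, before dropping any, I would confirm the negatives with an antibody that detects unassembled nuclear core under this fixation.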